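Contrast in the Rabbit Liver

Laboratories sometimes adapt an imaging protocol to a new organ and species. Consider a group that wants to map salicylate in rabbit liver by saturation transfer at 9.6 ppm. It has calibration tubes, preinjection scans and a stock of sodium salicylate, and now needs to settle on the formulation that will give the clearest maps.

Include a rapidly converted precursor among the candidates, because administering the detected molecule does not guarantee the strongest image. Aspirin DL-lysine has no signal until esterases cleave it, yet in mouse kidneys its contrast climbs sooner and reaches about threefold that of sodium salicylate, possibly through better delivery. Both crest at 30–40 minutes. Support is sparse, and no advantage is established for liver or rabbits. Inject tolerated, molar-matched intravenous doses, follow each for at least an hour, and select the agent giving the larger baseline-subtracted saturation transfer.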